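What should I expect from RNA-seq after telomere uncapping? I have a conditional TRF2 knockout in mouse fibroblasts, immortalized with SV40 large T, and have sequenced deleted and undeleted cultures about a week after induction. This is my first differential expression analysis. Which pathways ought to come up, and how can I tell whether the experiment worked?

The detail that matters is how your cells were immortalized. Large T inhibits the p53 protein without deleting its gene. People often treat such lines as p53-null and predict a silent pathway, but persistent damage at many telomeres can still induce p53 targets and halt division.

First, make sure your line has not separately lost Trp53. If it has not, put p53 signaling on your list of expected increases. Cdkn1a could be near the top of the table. Mdm2 should also be up, though I would be less sure how far.

Next, validate the cultures. Blot for TRF2 and RAP1, both of which should drop. Seed cells for colonies to expose any that escaped deletion, because these can outgrow their arrested neighbors and mask the response. Use qPCR against your undeleted samples to establish the fold changes in your own line.

Then rank all tested genes by their signed test statistic and run enrichment with the Hallmark p53 set and a senescence set. Cdkn1a alone is insufficient, as it can rise without p53. See whether Mdm2 and Gdf15 agree.

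Do this before writing that some effect is absent "because large T inactivates p53." Mitochondrial transcripts, for instance, can stay largely steady while p53 targets rise. Try to confirm a negative like that in primary cells. Should you measure respiration, normalize to citrate synthase activity, since cell enlargement inflates values per cell.

The evidence here is thin, so trust the direction more than any magnitude. It would take a p53 knockout to establish dependence, and matched primary fibroblasts to detect partial suppression. I would not extend the prediction to weak or passing damage, p53-null or human cells, or other viral oncoproteins. The number of responding genes also depends on context and can be far smaller in a tissue such as liver.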